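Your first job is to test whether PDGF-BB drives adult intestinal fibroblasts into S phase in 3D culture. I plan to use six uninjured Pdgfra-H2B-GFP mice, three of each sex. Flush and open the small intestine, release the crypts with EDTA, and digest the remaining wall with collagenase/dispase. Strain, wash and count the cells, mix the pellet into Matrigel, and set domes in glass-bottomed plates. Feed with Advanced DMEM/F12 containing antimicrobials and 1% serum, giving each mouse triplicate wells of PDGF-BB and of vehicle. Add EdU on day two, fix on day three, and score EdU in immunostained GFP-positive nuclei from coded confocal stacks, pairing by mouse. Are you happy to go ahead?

We want the two sets of wells to differ only in PDGF-BB, so let's see what else could separate them. The reporter replaces one Pdgfra allele, but both arms share that genotype, and PDGF-BB also signals through the beta receptor. Matrigel, serum and the insulin in the medium may raise background proliferation, but they are shared and should leave room for a response.

The digest will contain muscle, immune and residual epithelial cells. Scoring GFP-positive nuclei handles the identity problem, although neighbours could relay part of the effect. Might treatment change which cells we recognise? H2B-GFP is long-lived, so reduced promoter activity should matter little over three days, and immunostaining covers the loss of GFP fluorescence during the EdU click reaction.

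The harder question is where the cells are when we count them. Fibroblasts can settle before a dome sets, or migrate down afterwards, and those reaching the glass spread on a stiff surface that strongly favours S phase entry. Cells suspended in soft Matrigel tend to stay rounder and quieter. It is tempting to assume this affects both arms equally, but PDGF-BB promotes motility and spreading, so it could put more cells on the glass, and attached cells may respond to it more strongly. Confocal imaging also favours the bottom of the dome, where the signal is brightest. We could then get a convincing increase in all six mice that really reflects growth in 2D, and neither pairing nor coding would expose it.

I would go ahead with one change: set the domes on a pre-gelled, cell-free Matrigel layer thin enough for the objective, and score only nuclei within a fixed height band clearly above the glass. I am fairly sure glass attachment is a real risk, though less sure how much it would inflate the effect.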